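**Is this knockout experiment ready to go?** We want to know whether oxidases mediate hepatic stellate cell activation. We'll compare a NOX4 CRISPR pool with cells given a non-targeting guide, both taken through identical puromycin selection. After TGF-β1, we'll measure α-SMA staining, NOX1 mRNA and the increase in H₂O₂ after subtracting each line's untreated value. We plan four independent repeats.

**Best answer.** People will ask about selection stress, but your control goes through the same treatment.

What holds me back is that you cut one path and inspect only the destination. Wherever a parallel path exists, the cut can seem harmless. Protein binding offers an example: an Alix fragment grips its partner Gag in two places, so a binding test stays positive after a mutation ruins one grip.

For you, the other grip may be NOX1. It could keep α-SMA induction normal and persuade you that oxidases don't matter. Neither supporting measurement would warn you. Knockouts can lose the stimulated H₂O₂ increase while running a higher baseline, which you intend to subtract. NOX1 can supply that baseline with no change in expression, while its partner p22phox rises.

Not every lab finds this, so build the check in before starting:

- Keep all four Amplex Red rates, as H₂O₂ per mg protein per hour, and compare the genotypes directly.
- Measure p22phox, NOXO1, NOXA1 and RAC1, confirming changes by immunoblot.
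- Add NOX1 siRNA and control siRNA to both lines. Use transient silencing, since stable double knockouts may be unobtainable in these cells.

If NOX1 is compensating, silencing it in the knockout should reduce both peroxide and α-SMA induction.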